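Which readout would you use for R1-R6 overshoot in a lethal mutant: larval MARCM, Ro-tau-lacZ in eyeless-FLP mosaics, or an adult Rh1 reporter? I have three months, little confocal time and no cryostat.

I'd use Ro-tau-lacZ in eyeless-FLP mosaics. It labels R2 to R5, so bundles continuing into the medulla show overshoot directly. Exclude Bolwig's nerve (the larval optic nerve), which is also labeled and normally passes the lamina. Larval whole mounts stained with anti-beta-galactosidase and HRP/DAB need neither sections nor a confocal.

Start building stocks now, allowing four to six weeks, ideally with a cell lethal or Minute on the other FRT chromosome to enlarge clones. Score about 20 brains per genotype blind against blank FRT controls, matching ommatidial row numbers. A few axons overshoot even in wild type.

Adult Rh1 is better for testing persistence or covering all of R1 to R6, and works in whole-mount brains if the mosaics survive. Save MARCM for cell autonomy, since it takes confocal time and a general driver also labels R7 and R8, which normally enter the medulla.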